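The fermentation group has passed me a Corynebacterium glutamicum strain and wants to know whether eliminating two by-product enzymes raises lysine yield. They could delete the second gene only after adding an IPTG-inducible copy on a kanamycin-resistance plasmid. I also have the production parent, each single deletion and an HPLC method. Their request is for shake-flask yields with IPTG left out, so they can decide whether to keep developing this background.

Before running flasks, I should see whether this strain still needs the plasmid. A lopsided crossover or a mild growth penalty could have blocked recovery of a viable double. Merely omitting IPTG could leave enough enzyme to keep diverting carbon, while kanamycin and plasmid upkeep could change yield in either direction. We might abandon a useful background.

First I will make a glycerol stock. I will then start three independent cultures in rich broth with neither kanamycin nor IPTG, plus the parent carrying the same plasmid as a control for loss. Each gets a 1:1,000 transfer daily, roughly ten generations, for several days. At every transfer I will plate for single colonies and copy them onto agar with and without kanamycin, keeping the earliest that are sensitive.

PCR comes next, covering both deletion junctions, the vector and a stretch within the supplied gene. Then I will send the production parent, the uncured strain and the cured clones for genome sequencing. Three clones with matching yields could all carry one mutation picked up during construction.

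If another gene is altered, I will supply an intact copy to the cured strain, check that it is expressed and follow growth. Worse growth would point to suppression. Unchanged growth would argue against a loss-of-function suppressor without excluding every contribution. I will also knock that gene out alone in the parent to see whether it shifts yield, and list it in the reported genotype.

The final flasks will compare the cured double with the plasmid-free parent and singles, without drug or inducer, with growth curves alongside HPLC.

There is too little precedent to predict success for these enzymes. If only the control loses the plasmid, or cured cells are very sick or need a suppressor, I will use IPTG withdrawal, measure residual enzyme and report yields for depleted cells.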